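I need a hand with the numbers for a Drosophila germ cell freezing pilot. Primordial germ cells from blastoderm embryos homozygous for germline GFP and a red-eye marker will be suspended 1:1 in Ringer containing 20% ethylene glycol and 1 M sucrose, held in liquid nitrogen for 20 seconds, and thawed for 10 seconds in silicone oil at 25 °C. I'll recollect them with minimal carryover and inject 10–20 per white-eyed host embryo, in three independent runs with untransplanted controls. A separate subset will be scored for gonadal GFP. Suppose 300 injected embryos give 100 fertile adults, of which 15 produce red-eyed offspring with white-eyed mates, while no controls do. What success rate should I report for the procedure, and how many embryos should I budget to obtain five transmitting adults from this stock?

On these numbers, the procedure gives 15 transmitting adults from 300 injected embryos, or 5%, which is 15% of the fertile adults. Report both with their denominators, along with the counts for each run. Rough 95% intervals are 3–8% per embryo and 9–24% per fertile adult. White-eyed hosts and mates cannot supply the red-eye marker, and the controls agree, so those offspring came from donor cells.

You might wonder whether the ethylene glycol and sucrose injure some cells regardless of freezing. They may, and untransplanted controls cannot separate that from damage done by cooling, thawing or injection. This would matter if you were claiming what fraction of cells the freezing step itself kills. But you are measuring the yield of the whole procedure, and cryoprotectant exposure is part of it. Any such loss is already counted in the 5% and will recur when you use the same protocol, so it changes neither the rate nor the budget.

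At one transmitter per 20 embryos, 100 embryos will give five on average, but your chance of getting at least five is only about 56%. Treating embryos as independent, that chance rises to roughly 90% with 160 embryos, 95% with 180 and 97% with 200. If the true yield were near the low end of the interval, at 3%, you would need about 300 for 95% assurance. Any embryos sacrificed for GFP scoring are additional to these totals.

The direct calculation therefore stands. Report 5% germline transmission per injected embryo and 15% per fertile adult, and budget about 200 injected embryos to be reasonably sure of five transmitting adults from this stock.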